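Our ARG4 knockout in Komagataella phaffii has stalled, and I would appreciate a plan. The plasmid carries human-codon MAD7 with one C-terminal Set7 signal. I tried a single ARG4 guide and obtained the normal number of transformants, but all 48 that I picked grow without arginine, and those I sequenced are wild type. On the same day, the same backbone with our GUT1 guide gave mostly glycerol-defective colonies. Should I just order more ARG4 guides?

Trying new guides is the standard response, and it falls short when the nuclease construct itself is weak. That can happen when MAD7 inherits an SV40 nuclear localization signal from a Cas9 vector. Yours already carries Set7 and edits GUT1 efficiently, so go ahead and order them.

Leave the signal and coding sequence alone. Pick at least two new 21-nucleotide spacers early in ARG4, beside protospacer adjacent motifs starting with three thymines, since individual guides sometimes fail outright. Screen for arginine dependence, then confirm frameshifts by sequencing.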